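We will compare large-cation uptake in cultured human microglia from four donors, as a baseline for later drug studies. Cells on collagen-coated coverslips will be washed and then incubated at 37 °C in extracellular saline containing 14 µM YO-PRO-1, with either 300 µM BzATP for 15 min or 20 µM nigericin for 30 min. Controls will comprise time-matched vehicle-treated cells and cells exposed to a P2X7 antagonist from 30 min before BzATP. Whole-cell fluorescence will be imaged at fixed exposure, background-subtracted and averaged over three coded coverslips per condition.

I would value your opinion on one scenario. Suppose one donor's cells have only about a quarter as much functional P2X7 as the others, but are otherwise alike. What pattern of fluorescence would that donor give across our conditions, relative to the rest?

YO-PRO-1 is a divalent cation that is largely excluded by resting cells and fluoresces when it binds nucleic acids. The signal therefore accumulates according to how permeable the membrane is and for how long. BzATP opens P2X7, which admits the dye, so uptake over 15 minutes depends on the amount of functional receptor. Nigericin exchanges potassium for protons without needing P2X7, and does not itself carry the dye. It may produce little uptake in unprimed cells, or more if potassium loss activates the inflammasome and opens gasdermin pores.

Could dye entering ruptured cells obscure the donor difference? For that, BzATP would have to lyse many cells regardless of their receptor level. Fifteen minutes at 300 µM is a short exposure, lysis generally takes more sustained stimulation, and receptor-independent damage would show up in the antagonist condition. Any lysis caused by nigericin would bypass P2X7 and be shared by these otherwise similar donors. Neither possibility is likely to alter the pattern.

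The unusual donor should therefore be distinctly dimmer with BzATP alone, while still lying above its own vehicle control. As a rough estimate, its increase over vehicle would be a quarter of the others' increase. For illustration, if the others rose from 1 to 9 units, this donor would rise from 1 to about 3. The gap would be smaller if dye binding in the stronger responders approached saturation by 15 minutes.

Its vehicle fluorescence should match the rest, and the antagonist should bring its BzATP signal down to about the same baseline, leaving a smaller antagonist-sensitive component. Its nigericin signal, whether large or small, should also match the other donors'. You would see a selective reduction in the BzATP response, with the remaining conditions essentially unchanged.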